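A hasty reader takes a milligram of arginine-rich calf histone for a milligram of histone H3, as tradition suggests. The powder can be mostly other histones that purify alongside it, so weighing it overstates the H3 dose.

Similarly, weight lost on heating coated carbon nanotubes in oxygen gets reported as polymer coating. The tubes probably burn too, inflating the figure, so the polymer's nitrogen is measured instead. Both totals include material that their names omit.

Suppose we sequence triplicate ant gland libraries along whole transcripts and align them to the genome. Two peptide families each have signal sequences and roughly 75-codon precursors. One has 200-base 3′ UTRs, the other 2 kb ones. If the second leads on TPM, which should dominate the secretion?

Transcript reads are our powder or lost weight, and coding reads our H3 or polymer. The second family has ample room for other contributions, so its lead may be false. Some such genes, for unknown reasons, carry most reads in the 3′ UTR and yield little peptide. Length alone doesn't identify them, so withhold the prediction until you have done the following.

1. Check start and stop codons against the alignments.
2. Divide aligned coding bases by coding length, grouping indistinguishable paralogues.
3. Normalise per library and rank by the mean.
4. View both families' coverage, including the mature peptide regions.
5. Where UTR reads explain a reversal, provisionally expect the coding leader to dominate.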